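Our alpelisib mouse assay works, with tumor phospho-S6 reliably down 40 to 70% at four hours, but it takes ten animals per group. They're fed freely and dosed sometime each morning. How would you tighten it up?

I'd control feeding and dosing time first. Phospho-S6 responds to both nutrients and insulin, and alpelisib causes hyperglycemia with an insulin surge that can reactivate tumor PI3K signaling. Mice with different recent meals will therefore differ in baseline, rebound and possibly drug absorption.

Move them to clean cages with water but no food at lights-on, dose two hours later, and keep food out until the four-hour harvest. Treat vehicle animals identically, alternate between groups, and stagger dosing so each collection falls within ten minutes of its target.

I'd make a few other changes in the same run:

- Collect terminal blood for glucose, insulin and alpelisib. Weak suppression with low drug points to dosing or absorption, while adequate drug with high insulin suggests feedback.
- Freeze tumors within a minute or so, because phosphorylation changes quickly with ischemia. Use one euthanasia method, avoid prolonged anesthesia, and lyse with phosphatase inhibitors.
- Randomize by tumor size, ideally within 200 to 400 cubic millimeters. Avoid necrotic tissue and pulverize the frozen sample before taking an aliquot.
- Dose by that day's weight and keep the suspension stirred, since settling changes the delivered dose.
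- Measure phospho-S6 Ser240/244 relative to total S6 by plate immunoassay. It is more specific for S6 kinase than Ser235/236, which also receives RSK input. Add phospho-AKT Ser473 as a readout closer to PI3K.

Before starting, plot your old values against dosing time and compare the scatter between groups on a log scale. Similarly noisy vehicle animals implicate baseline biology or sample handling, whereas extra scatter after treatment suggests exposure or insulin feedback.

Pilot the new routine with five or six per group, then recalculate the sample size. Cutting the standard deviation by 30% roughly halves the animals needed for the same effect. Fasting may also change the effect size, so establish a new reference range. If it remains noisy, try phospho-AKT at one to two hours for target engagement, keeping four hours for questions about duration.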